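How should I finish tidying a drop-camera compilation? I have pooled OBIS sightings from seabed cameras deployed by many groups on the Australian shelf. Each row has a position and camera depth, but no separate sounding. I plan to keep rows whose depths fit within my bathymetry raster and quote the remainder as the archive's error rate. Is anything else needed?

That rate would count good sightings as errors. Seabed cameras sit right at your cutoff, so tiny mismatches could cost you around half your rows and leave few classed as benthic.

Publish two separate figures. First, exclude rows deeper than 500 m located shoreward of that contour, probably very few. Second, flag, but retain, rows exceeding their pixel's depth by more than the reported depth accuracy, and withhold them from habitat assignment. Outcomes vary among datasets, so test a random sample and map its flags before quoting anything.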